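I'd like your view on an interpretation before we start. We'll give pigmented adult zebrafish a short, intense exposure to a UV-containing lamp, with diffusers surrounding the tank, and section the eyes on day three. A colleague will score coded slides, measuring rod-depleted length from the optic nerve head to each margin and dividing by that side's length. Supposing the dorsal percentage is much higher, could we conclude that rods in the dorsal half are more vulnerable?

Scorer bias is the first objection most readers would make, and the coded slides answer it.

My concern is that an anatomical feature is being treated as the centre of the tissue. Whenever the two don't coincide, the territory between them takes the name of the opposite half. If the effect is concentrated in that territory, the apparent asymmetry can flip. Dividing by each side's length corrects for unequal sizes, but leaves the damage under the wrong name.

In zebrafish, the nerve exits well ventral of centre, and this sort of exposure puts much of the rod lesion just between the two. A higher “dorsal” percentage is thus what you could get from a lesion that extends mainly into the ventral half. You could conclude only that damage lies dorsal to the nerve. Even correctly assigned, its position wouldn't establish intrinsic vulnerability, since regions may receive different amounts of light.

To learn which half is more widely damaged, divide at the midpoint of the full margin-to-margin arc. Define the lesion by a fixed criterion, such as rhodopsin signal reduced by at least half against the same position in unlesioned eyes. Measure its extent on each side of the midpoint as a percentage of half the arc, and compare within fish, treating any other subtype separately. Finally, plot the borders, nerve and midpoint on one axis, and report how much damage falls between the two landmarks.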